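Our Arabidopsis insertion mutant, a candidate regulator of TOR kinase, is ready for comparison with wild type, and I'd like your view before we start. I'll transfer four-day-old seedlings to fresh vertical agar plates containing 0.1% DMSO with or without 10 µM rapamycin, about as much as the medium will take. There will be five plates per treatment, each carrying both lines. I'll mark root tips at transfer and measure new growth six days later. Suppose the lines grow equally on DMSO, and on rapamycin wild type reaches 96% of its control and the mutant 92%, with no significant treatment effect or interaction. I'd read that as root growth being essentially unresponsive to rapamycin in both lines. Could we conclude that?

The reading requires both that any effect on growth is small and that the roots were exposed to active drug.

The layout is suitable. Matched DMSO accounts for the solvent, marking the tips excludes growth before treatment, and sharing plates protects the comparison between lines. The timing of the measurement is less secure, because both requirements depend on how long exposure lasts. A compound close to its solubility limit may not remain available throughout, and one final measurement pools inhibited days with any that follow recovery. A root slowed by a quarter for two days and growing normally for four would finish at about 92% of control, just like one slowed by 8% throughout. More plates would not separate those histories.

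Nothing in the design predicts which applies. Only experimental testing of the drug has shown that its effect on roots on solid medium can wear off after a day or two, possibly because it precipitates. This rests on few observations and may vary with the medium, but it is sufficient reason to distrust the total.

The proposed conclusion therefore would not follow, since an early response, and a difference between the lines, could both have been averaged away. The same experiment should be run with tips marked daily. Each line's daily growth on rapamycin should be expressed relative to its own DMSO growth over the same interval, which will display any recovery. The line-by-treatment interaction should then be tested on the first 48 hours, allowing for plate.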